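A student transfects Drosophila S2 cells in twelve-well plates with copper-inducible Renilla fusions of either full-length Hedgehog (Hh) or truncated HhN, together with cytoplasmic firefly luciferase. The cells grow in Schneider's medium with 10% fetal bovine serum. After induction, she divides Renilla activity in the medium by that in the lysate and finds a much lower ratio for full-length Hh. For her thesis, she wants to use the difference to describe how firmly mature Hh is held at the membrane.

**Question 1. Why might the difference have a cause other than membrane retention?**

Hh matures by a self-cleavage that consumes cholesterol. Insect cells cannot make sterols, and serum may supply too little for overexpressed protein. Uncleaved precursor stays mostly in the endoplasmic reticulum, where it adds to lysate luminescence. Her low ratio could therefore come partly from protein that never received its cholesterol anchor.

**Question 2. How should she repeat the experiment?**

Above all, she should supply cholesterol before and during expression.

1. Once transfection is complete, add water-dispersible cholesterol to complete medium for both constructs. Start at 1×, or 4 µL of 250× concentrate per mL.
2. Maintain it through every medium change for five days, then induce for 36 hours in fresh medium containing cholesterol and 100 µM copper sulfate.
3. Pilot 0, 0.5×, 1× and 2×. Include carrier alone if possible, since it could affect release.
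4. Blot lysates for the signalling domain. Calculate f = processed/(processed + precursor) from the processed band near 56 kDa and the precursor near 80 kDa.
5. Choose the lowest dose at which f plateaus and cells stay healthy, using firefly activity to monitor them.
6. Measure R = medium activity/lysate activity. If cholesterol was limiting, f and R should rise for full-length Hh, while R for HhN should not.

**Question 3. What can she then conclude?**

She should report the dose, f and R together. If both forms are equally luminescent and only processed protein leaves the cell, R/f approximates release relative to mature cellular Hh. When half the lysate protein is precursor, R understates this about twofold.

Even the corrected comparison does not measure anchor strength. HhN traffics differently, accumulating in the endoplasmic reticulum and Golgi and responding more strongly to COPII depletion, so it is not a freely secreted baseline.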